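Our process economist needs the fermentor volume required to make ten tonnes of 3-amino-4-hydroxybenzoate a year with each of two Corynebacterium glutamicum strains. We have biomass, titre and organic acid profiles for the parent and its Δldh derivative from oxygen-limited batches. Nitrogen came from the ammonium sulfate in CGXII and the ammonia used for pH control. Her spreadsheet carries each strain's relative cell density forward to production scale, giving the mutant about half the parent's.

These cell densities arose under unequal feeding. The controller adds roughly one ammonia per acid equivalent, so dosed nitrogen in g/L is about 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Deleting ldh largely removes the biggest term, and this medium has no urea to contribute nitrogen or CO2.

Now write working volume as V = M/(n × r × P), for annual output M, annual runs n, recovered fraction r and titre P. Since P = X × (P/X), halving biomass X doubles V at fixed product per biomass. Yet urea can remove that halving, so the spreadsheet may be pricing a medium omission.

First, run both strains in replicate with and without 5 g/L filter-sterilised urea, matching agitation, aeration and volume. Keep Δldh if its P/X at a common time is higher and its titre is useful. If growth recovers, run both in urea-containing fed-batch, and take titre, yield and cycle time from those runs.

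Do not multiply the old P/X by the restored biomass, because that advantage should shrink. Evidence for rescue is sparse and its mechanism unsettled, so measure before sizing.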